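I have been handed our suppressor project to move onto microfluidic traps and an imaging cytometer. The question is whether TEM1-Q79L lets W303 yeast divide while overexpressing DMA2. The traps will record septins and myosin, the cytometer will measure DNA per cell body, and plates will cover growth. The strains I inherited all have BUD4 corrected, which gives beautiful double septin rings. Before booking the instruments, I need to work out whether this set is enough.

First I need every genotype, controls included, with W303's native truncated allele too. Correcting BUD4 can change the answer, whichever instrument I use. Hyperactive Tem1 restores septin clearance and proliferation with either allele, but division by DNA content returns only with the truncation. My inherited set would therefore understate suppression, and pairing its movies with cytometry from uncorrected cells would overstate it. Within each background, I'll confirm the defect, then score clearance, constriction, return of 1C cells and growth separately. Only then will I compare alleles.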